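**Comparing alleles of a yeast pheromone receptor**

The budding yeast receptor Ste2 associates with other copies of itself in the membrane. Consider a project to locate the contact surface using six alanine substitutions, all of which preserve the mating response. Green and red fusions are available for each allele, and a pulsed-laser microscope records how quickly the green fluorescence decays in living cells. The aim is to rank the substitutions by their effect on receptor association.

Prepare a green-only strain for every allele, and measure it in each session beside the corresponding two-color strain. Six mutants and wild type thus require fourteen strains, plus a non-interacting membrane control for crowding.

Economizing with a single wild-type reference can scramble the ranking. A residue far from a flexibly attached fluorophore may alter its baseline lifetime by an amount comparable to energy transfer, and an intact mating response does not exclude this. Alleles with longer baselines then rank too low, while those with shorter baselines rank too high. Because neither the mechanism nor the prevalence is established, direct measurement is the safeguard.

Select the same compartment in all strains and obtain amplitude-weighted lifetimes under fixed settings. For allele a, calculate E(a) = 1 − τDA(a)/τD(a), where DA denotes the two-color strain and D the green-only strain. Negative values suggest a mismatched reference. Rank the alleles at comparable measured expression, and confirm the important differences biochemically, since reduced transfer alone does not establish that dimers have been lost.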